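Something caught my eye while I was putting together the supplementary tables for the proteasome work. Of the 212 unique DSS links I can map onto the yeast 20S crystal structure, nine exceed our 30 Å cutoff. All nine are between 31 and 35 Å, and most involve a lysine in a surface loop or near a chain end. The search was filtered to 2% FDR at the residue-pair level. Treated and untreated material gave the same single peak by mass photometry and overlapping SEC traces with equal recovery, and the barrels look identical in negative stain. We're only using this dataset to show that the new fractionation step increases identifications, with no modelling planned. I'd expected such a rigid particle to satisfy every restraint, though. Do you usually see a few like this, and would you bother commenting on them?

Yes, a few like this are entirely normal. You have 96% of links within the cutoff and the rest no more than 5 Å over, which is very good agreement.

The 30 Å limit is a working convention, and a crystal structure captures one conformation. Even a rigid barrel has mobile loops and termini, and DSS can trap them when they briefly come within reach. At 2% FDR you might also expect around four false pairs, although those would tend to give much longer distances in a particle this size, so local movement is the better explanation. Your mass photometry, SEC and negative stain give no reason to suspect aggregation or distortion.

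I would keep all nine, leave the cutoff alone and add one sentence to the table legend: "Of 212 unique cross-links mapped onto the crystal structure, 203 (96%) were within 30 Å; the remaining nine spanned 31 to 35 Å and mostly involved surface loops or chain termini, consistent with local flexibility."

List the distance for each link, and state the PDB entry, the atoms measured and how you handled the two copies of each subunit (the shortest Cα to Cα distance is usual). No further experiments are needed, and the agreement helps your case that fractionation increases identifications while keeping them reliable.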